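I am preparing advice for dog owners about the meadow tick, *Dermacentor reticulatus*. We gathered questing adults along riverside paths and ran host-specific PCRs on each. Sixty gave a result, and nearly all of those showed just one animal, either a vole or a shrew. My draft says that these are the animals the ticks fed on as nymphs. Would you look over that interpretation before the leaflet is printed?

Change it to say that the ticks fed on these animals as larvae or nymphs. Finding just one host does not date the meal, because DNA from the first feed can persist through both molts while the second goes undetected. In laboratory-fed *Ixodes ricinus*, the older meal can show up roughly as often as the newer, and two hosts can both be real. Naming nymphal hosts requires nymphs taken from animals. Support for this is slim and varies between labs, so test meadow ticks reared on two known bloods to see whether it applies.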